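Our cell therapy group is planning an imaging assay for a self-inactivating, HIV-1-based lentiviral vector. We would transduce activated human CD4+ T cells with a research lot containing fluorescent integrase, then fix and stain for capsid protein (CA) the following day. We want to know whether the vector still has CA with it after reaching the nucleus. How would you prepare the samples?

I would begin with PF74 and methanol together. With VSV-G pseudotyped, integration-defective HIV-1, activated CD4+ T cells need both before antibodies can stain nuclear CA well, and a simpler preparation gives a false impression of uncoating. That requirement is unproven for lentiviral vectors, so build a check into your first run.

After nuclear entry, say at 22 hours, incubate with 15 µM PF74 for 2 hours. Then use 4% formaldehyde for 15 minutes, 0.5% Triton X-100 for 20 minutes and ice-cold methanol for 10 minutes before staining. Alongside, prepare cells with each treatment singly and with neither, substituting DMSO for the drug.

Read CA within integrase-defined nuclear spots. Also count those spots per nucleus against the DMSO control, as losses could skew what remains. Keep PF74 away from samples meant for vector location, capsid integrity or DNA exposure, all of which it can alter.

Adopt the combination for your assay unless methanol alone stains equally well, in which case drop the drug.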